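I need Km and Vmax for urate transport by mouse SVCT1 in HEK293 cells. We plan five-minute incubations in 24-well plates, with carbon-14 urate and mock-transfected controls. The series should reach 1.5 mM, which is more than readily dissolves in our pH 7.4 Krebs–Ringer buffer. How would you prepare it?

Your substrate's solubility is pushing you away from physiological conditions. Such moves often get vetoed by arithmetic that assumes only one charge state works and that any departure from neutrality hurts. Those assumptions can fail. Here alkali dissolves the urate, but allowing for dianion and stress predicts about 40% activity at pH 10, which would scare you off a usable assay.

For unknown reasons, five-minute SVCT1 uptake is about the same at pH 10 as at 7.4. The evidence is limited, so confirm it with 10 µM tracer in sodium-matched buffers, using 20 mM CAPS for the alkaline one. Check linearity with time, and subtract mock clearance at each pH. Given a ratio near one and intact cells, run the whole series at pH 10, fit the undiscounted rates, and label both constants with that pH.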